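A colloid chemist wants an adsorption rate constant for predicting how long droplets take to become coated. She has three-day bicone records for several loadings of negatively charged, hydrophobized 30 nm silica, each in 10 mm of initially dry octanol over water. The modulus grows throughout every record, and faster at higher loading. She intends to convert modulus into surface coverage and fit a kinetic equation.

The conversion requires that the torque come from adsorbed particles. A bicone also feels material resting on the interface, so we must derive how much could collect there.

Balancing a sphere's buoyant weight, Δρgπd³/6, against its drag, 3πηdv, gives v = Δρgd²/(18η). Here Δρ is the density difference, g gravitational acceleration, d the diameter and η the oil viscosity. Single particles fall about 8 micrometers daily, which looks harmless.

However, octanol absorbs water, which appears to weaken the repulsion keeping particles separate. Aggregates fall much faster and can pile up even where a negative interface prevents attachment. It follows that presaturated oil may hasten the rise, because the destabilizing water is present from the outset.

Since aggregate size is unknown, the loss must be measured. Keep dispersions for three days in dry, partly wet and saturated oil, and in dry oil over the aqueous phase, matching the cell's material and depth. Follow haze and the fall in supernatant mass concentration, Δc.

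An oil column of depth H then delivers a mass ΔcH per unit area. One layer of particles with density ρ, packed at a volume fraction of 0.6, holds 0.6ρd per unit area. Dividing gives the number of layers:

N ≈ ΔcH/(0.6ρd).

With ρ = 2,200 kg/m³, a loss of only 0.4 kg/m³ would make about 100 layers. Higher loadings supply more sediment, so the concentration trend cannot establish adsorption.

Attachment needs its own evidence. Compare pendant drop tensions with particle-free blanks across several pH values, preferably alongside positive particles. A decrease not caused by impurities supports adsorption, although no change leaves sparse adsorption possible.

She should attempt a fit only if adsorption is supported, using dried-oil data preceding appreciable deposition. Haze, unchanged tension and no plateau instead imply probable sedimentation and justify no rate constant. The mechanism is inferred from one system, so her own settling measurements must define the usable period.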